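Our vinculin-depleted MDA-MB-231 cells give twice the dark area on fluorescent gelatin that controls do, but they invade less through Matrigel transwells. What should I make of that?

My best bet is that both results are real. Gelatin degradation reports local proteolysis, whereas crossing a transwell also requires adhesion, traction and squeezing through a pore. Vinculin helps transmit force through focal adhesions, so depleted cells could digest more matrix yet pull themselves through it poorly. Weakening focal adhesions can also favour invadopodia.

The quickest test is to run uncoated and Matrigel-coated 8 µm inserts side by side. A similar drop in both points to a general migration defect, while a drop only with Matrigel suggests trouble attaching to or moving through matrix. Plate the same suspension in ordinary wells and count it at the endpoint, since poorer survival or growth can masquerade as reduced invasion.

The next possibility is that the dark area overstates degradation. Cells that move faster on a flat surface can leave more extensive, shallower tracks. Normalise to cell number, fix earlier, at around 4 to 6 hours, and stain for cortactin or Tks5 with F-actin. More puncta over holes would support increased invadopodial activity. Include 10 to 25 µM GM6001, which should remove most of the darkening. Any that persists with bright edges suggests that cells are pulling the coating aside. That seems less likely with vinculin loss, which usually weakens traction, but altering adhesion can make cells tear a coating that withstands controls. Check the raw images from both groups for sharp-edged gaps beside bunched gelatin. Thresholding counts these as digestion, so outline any blind, exclude them and report their area separately.

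An off-target effect is also worth excluding, so confirm both phenotypes with a second independent knockdown sequence or, better, rescue with resistant vinculin at near-endogenous levels.

If the transwells remain ambiguous, embed spheroids in about 2 mg/ml collagen I and follow them for 24 to 72 hours, with and without GM6001. Crossing Matrigel can depend rather little on MMPs, so collagen is a better test of whether the extra proteolysis helps invasion.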